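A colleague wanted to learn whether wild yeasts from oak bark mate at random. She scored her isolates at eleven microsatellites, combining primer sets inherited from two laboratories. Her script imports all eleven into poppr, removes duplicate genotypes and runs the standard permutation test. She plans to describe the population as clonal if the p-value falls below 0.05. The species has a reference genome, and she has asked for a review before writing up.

The script follows the familiar routine, but nothing in it establishes that the eleven markers are distinct loci. Two laboratories can give different names to products that overlap or contain the same repeat. Those products pass to offspring together, and the test then compares them with shuffled data in which they are independent. The standardized index of association, r̄d, is pushed upward regardless of how the yeast reproduces.

The effect could change her conclusion. Eleven markers form 55 pairs, so two completely redundant pairs would add around 2/55, or 0.04, assuming similar variability. Partial redundancy would add less. Her removal of duplicates offers no protection, because the association also exists among distinct genotypes. More isolates would only make it easier to detect and misread.

I recommend these revisions, in order.

1. She should map every primer pair to the reference and sort the products by chromosome and position. Any that nest, overlap or lie side by side belong in one group. If all prove unlinked, she can keep the whole panel.
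2. Each group should contribute a single marker. She should pick the one that scores most reliably, breaking ties by completeness and then by diversity.
3. Duplicate removal should move below this selection in the script. She needs to recalculate multilocus genotypes and confirm a plateau with `genotype_curve` before calling `clonecorrect`.
4. She should run `ia(x, sample = 999)` with and without clone correction and present the corrected analysis as the main finding.
5. She should rerun the analysis using the discarded member of each pair. If rejection occurs only with both members present, redundancy is the likely cause.

Even a robust rejection would need more careful wording than she plans. Inbreeding, mixed lineages and recent admixture can all leave association, so she should examine well-sampled lineages individually before attributing it to clonal growth.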